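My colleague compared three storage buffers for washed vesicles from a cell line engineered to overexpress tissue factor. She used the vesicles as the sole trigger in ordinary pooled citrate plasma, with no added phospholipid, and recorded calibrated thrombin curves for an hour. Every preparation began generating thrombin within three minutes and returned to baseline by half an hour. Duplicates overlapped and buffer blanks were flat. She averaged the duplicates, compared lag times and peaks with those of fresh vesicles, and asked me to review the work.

Washed vesicles are usually a weak trigger, easily damped by the tissue factor pathway inhibitor in plasma. With material such as healthy-donor vesicles, that produces late, poorly repeatable curves that fail to finish, even when corn trypsin inhibitor and phospholipid are omitted. The remedy then is to block the inhibitor with antibodies, using plasma collected in low-contact-activation tubes so that the blank stays flat.

Her vesicles, however, are rich in tissue factor and form a strong trigger. Every curve starts promptly and finishes well within the recording, so the software can make its alpha-2-macroglobulin correction and calculate both peak and area. No weak samples have been lost from the comparison. Her flat blanks also give no reason to replace the plasma pool.

Her routine analysis is therefore appropriate, and adding antibodies would solve no problem here. She should report lag time and peak for each buffer relative to fresh vesicles at the same dose, show the variation among independent preparations, and choose the buffer that best preserves activity.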